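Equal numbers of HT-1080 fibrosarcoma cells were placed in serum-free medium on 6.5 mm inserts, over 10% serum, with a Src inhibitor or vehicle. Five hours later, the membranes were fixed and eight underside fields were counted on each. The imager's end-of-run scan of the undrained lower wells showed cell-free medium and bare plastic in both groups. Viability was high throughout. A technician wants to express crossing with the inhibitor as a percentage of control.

Every cell that crosses is either still on the underside or somewhere in the well below, so total crossing equals the attached number, U, plus the detached number, D. The second term matters mainly in assays lasting a day or more, particularly with serum above the membrane or treatments that loosen adhesion.

A Src inhibitor can affect adhesion, but the scan found the lower wells empty in both groups, as is plausible after a brief run with no serum on top. Thus D is effectively zero, and the ordinary underside count measures crossing.

For each insert, U = mean cells per field × 0.33 cm² / field area in cm². Both groups share the same membrane and field areas, so these cancel in the ratio:

percentage of control = 100 × mean treated count / mean vehicle count.

The technician should average the eight fields within each insert, average the inserts within each condition, and apply this formula. The result can be reported as usual, with its variation across independent experiments.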